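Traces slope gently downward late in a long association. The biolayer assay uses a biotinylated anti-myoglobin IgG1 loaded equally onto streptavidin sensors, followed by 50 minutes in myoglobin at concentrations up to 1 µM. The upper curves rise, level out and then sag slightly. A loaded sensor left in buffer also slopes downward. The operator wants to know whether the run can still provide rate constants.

Subtracting the loaded buffer sensor is the usual first remedy, and it is the right one here. It removes drift shared by the sample and reference sensors.

That remedy can fail when antibodies are held by protein A or Fc receptors. On those surfaces, certain antibodies detach more readily with antigen bound, creating a loss that a sensor in buffer never experiences. This assay anchors the antibody through biotin and streptavidin, so that route of loss is absent. The sag gives no reason to change the attachment chemistry or model antigen-induced release.

Process the run normally:

1. Align the traces to the end of the baseline preceding association.
2. Subtract the reference at each time point, and confirm that the corrected upper curves are level.
3. Fit association and dissociation across all concentrations with shared kon and koff, starting with a 1:1 model.
4. Review the residuals and replicate agreement, then report the constants.

If some slope remains, check routine causes such as evaporation, incomplete sensor hydration and unsettled plate temperature.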